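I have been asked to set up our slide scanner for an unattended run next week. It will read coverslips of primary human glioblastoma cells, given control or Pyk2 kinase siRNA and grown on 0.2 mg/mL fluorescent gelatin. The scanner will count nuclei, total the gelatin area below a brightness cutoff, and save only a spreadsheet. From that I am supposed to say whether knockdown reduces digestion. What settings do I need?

Saving only a spreadsheet is the weak point. In some primary human glioblastoma lines, Pyk2 siRNA makes cells pull, fold and tear gelatin. The scanner would total those gaps as digestion, which could hide an inhibition by an amount I can't predict. I will save raw images and inspect every condition for sharp-edged gaps beside bright, bunched coating. If I find any, I will compare dark area per nucleus with and without those regions, outlined blind. Wherever I cannot tell tears from digestion, I will draw no conclusion about degradation.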